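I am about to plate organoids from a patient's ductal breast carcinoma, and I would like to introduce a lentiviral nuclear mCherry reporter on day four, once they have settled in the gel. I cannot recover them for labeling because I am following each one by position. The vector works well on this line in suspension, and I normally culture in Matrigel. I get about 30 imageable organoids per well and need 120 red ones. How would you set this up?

Embed them in a 1:1 mixture of Matrigel and 0.5 wt% alginate microgels, then add vector to the medium on day four. Expect close to nine in ten organoids to turn red. Your usual Matrigel would leave almost all of them dark once set, but that barrier largely disappears in the mixture, despite alginate's reputation for small pores.

To 0.5 wt% alginate with 0.1 wt% calcium carbonate, add acetic acid dropwise at 1:500. Stir at 1,000 rpm overnight, blend for a minute, pass through a 100 µm strainer, and spin for 20 minutes at 20,000g. Neutralize with two overnight medium changes and spin again. Mix with Matrigel at 4 °C, seed shallowly, and allow 5–10 minutes at 37 °C.

Plan on 120/(30 × 0.8), or five wells. Support for that yield is limited to one reporter in breast cancer organoids, so first test dose and exposure alongside Matrigel-only, suspension-transduced and no-vector wells. Read them a few days later, checking how much of each organoid is red, since some cells may remain unlabeled.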